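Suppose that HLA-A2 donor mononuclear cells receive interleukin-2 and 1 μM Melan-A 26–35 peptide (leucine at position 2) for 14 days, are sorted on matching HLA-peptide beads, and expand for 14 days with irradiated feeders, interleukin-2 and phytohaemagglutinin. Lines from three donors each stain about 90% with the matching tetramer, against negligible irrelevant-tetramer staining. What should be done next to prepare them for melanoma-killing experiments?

Staining of about 90%, with a clean irrelevant tetramer in all three donors, shows that the enrichment worked. The cells were raised and sorted on an analogue, so could they miss the natural peptide on melanoma cells? That would require the substitution to substantially change the surface that the T-cell receptor sees. The leucine at position 2 is an anchor buried in the HLA-A2 groove, where it mainly stabilises binding, and T cells raised against this analogue generally cross-react well with natural Melan-A. Individual clones will differ in avidity, but these are polyclonal lines, so a different peptide or another sort is unnecessary.

Freeze aliquots of each line now, keeping the donors separate. Wash the working cells and rest them for a day or two in low-dose interleukin-2, without feeders or phytohaemagglutinin, and confirm viability. Then go straight to killing assays against HLA-A2-positive, Melan-A-positive melanoma cells, at effector-to-target ratios from roughly 1:1 to 30:1, with HLA-A2-negative and Melan-A-negative targets as negative controls and peptide-pulsed targets as the positive control.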